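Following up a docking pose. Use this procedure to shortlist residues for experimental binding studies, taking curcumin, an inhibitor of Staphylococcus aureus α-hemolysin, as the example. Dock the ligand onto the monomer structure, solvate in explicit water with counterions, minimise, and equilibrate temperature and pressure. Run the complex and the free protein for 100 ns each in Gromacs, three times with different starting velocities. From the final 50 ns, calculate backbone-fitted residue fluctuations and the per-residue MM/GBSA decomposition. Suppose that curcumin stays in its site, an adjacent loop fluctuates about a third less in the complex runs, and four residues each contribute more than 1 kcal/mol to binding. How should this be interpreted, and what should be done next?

If your shortlist failed despite three agreeing runs, one hidden cause could be shared relaxation from the starting structure. A loop still drifting in the free protein would have inflated fluctuations, making curcumin appear to stabilise it. However, you discard 50 ns, treat both systems alike and retain the pose. Local relaxation is usually largely over by then, and drift would have to be consistently unequal to explain a one-third difference. Comparing 50–75 ns with 75–100 ns in your existing trajectories would reveal it. It is even less likely to replace the main contact residues.

The other shared input is the docking pose, since an incorrect pose can persist for 100 ns. That is a real uncertainty, but it is what your binding experiments are meant to test.

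Read the result as a plausible binding mode that locally restrains the loop, with four candidate contact residues. The MM/GBSA values are rankings rather than measured energies, and they do not establish the inhibition mechanism. Next, make single alanine substitutions at those positions, include a distant surface substitution as a control, confirm folding, and compare curcumin affinity with wild type by SPR or calorimetry at soluble concentrations. Weaker binding by folded variants would support the site.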